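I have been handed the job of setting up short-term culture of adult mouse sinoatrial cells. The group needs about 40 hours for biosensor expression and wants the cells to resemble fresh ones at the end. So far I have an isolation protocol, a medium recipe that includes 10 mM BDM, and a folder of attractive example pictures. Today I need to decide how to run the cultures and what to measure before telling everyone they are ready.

Example pictures come about when someone searches a dish, passes over the round cells and stops at a beautiful one. That search can succeed even when most of the dish has changed. In BDM I should expect a few fresh-looking cells at 40 hours, amid the same shortening and rounding that occurs with no uncoupler. The folder therefore settles nothing.

My biggest decision is the supplement. I'll order (S)-nitro-blebbistatin and use 20 µM, since it keeps cells long and keeps the spindle share up. Standard blebbistatin at about 6.5 µM would keep length, but cost some spindles and add background to FRET. I won't borrow doses from other species. Since not every lab sees the same pattern, I'll run both drugs, BDM and a drug-free well from each isolation.

Cells will go onto laminin with their drug and 10% serum. Four hours later, having sat at 37°C, they'll get serum-free medium with drug and vector.

Next I must keep my own taste out of the sampling. At 0 and 40 hours I'll take random wide fields and count everything. My spindle score is 100 × elongated cells / all cells, however round. Counts per field will warn me if cells are floating away. I'll also trace midlines, including rounded cells and saying so. I need both readouts, because a dwindling set of spindles could still have normal lengths.

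About three pilot isolations should give me a decline and spread from which to choose numbers for detecting the BDM drop. Both graph axes will start at zero.

Finally, I'll wash out the drug and check firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 against fresh cells, plus isoproterenol dose responses if we have cAMP reporter mice. If those agree, I can tell the group the cells are similar through 40 hours, without promising they are identical.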